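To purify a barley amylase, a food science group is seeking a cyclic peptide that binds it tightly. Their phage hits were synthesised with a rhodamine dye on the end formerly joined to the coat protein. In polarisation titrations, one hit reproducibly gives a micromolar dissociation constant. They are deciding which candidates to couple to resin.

**1. Does this result justify rejecting the hit?**

No. It describes only the conjugate. A dye can make a nanomolar binder look micromolar, even at the end that tolerated phage, although how often is unknown.

**2. What would settle it?**

They should measure the unlabelled peptide by surface plasmon resonance and, ideally, test the dye at the opposite end. They should reject the hit only if it is also weak unlabelled.

**3. Will tight binding carry over to the resin?**

It may not. Each new attachment needs its own binding check.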